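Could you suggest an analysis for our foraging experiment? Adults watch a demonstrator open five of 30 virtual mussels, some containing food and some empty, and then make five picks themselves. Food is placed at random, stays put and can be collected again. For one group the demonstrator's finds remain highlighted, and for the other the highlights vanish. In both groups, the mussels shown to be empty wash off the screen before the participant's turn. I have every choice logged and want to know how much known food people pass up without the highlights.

When a demonstration is hidden, a minority of adults may repeat all of it, failures included, even though they understand the rules. Averages make that resemble forgetting, so you would normally classify each person's strategy first. Your empty mussels wash away, however, so nobody can repeat a failure, and such copying cannot create your gap.

Go ahead with the ordinary comparison. Count the demonstrated food locations omitted on each trial, average within each participant, and report the difference between group means with a 95% confidence interval.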